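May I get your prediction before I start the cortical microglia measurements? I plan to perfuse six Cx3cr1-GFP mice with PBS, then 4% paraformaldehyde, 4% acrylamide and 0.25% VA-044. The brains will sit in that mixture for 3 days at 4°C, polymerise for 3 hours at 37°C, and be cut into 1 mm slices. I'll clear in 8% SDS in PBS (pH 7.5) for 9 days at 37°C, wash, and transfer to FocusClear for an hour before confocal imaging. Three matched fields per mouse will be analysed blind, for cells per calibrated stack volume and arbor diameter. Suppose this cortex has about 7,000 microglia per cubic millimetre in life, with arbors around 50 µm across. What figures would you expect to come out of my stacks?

Your microglia are fixed into the hydrogel, so their number should survive processing. Some GFP will be lost in SDS, but three days of fixation and near-neutral clearing should preserve enough to count these bright somata, although the faintest tips may disappear.

The volume containing them is less secure. Nine days in warm 8% SDS removes lipids and lets the tissue-gel take up water, with no bisacrylamide to restrain it. Cells move apart and their arbors stretch. FocusClear shrinks swollen tissue back, but an hour in a 1 mm slice must cover both solute entry and gel contraction, so I would expect incomplete reversal. Even 10% residual linear expansion lowers density by 25%, and microscope calibration cannot correct that.

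My rough prediction is 20% linear expansion, giving about 4,000 cells per cubic millimetre and arbors about 60 µm across. Expansion of 10–30% would give approximately 5,300–3,200 cells per cubic millimetre and 55–65 µm. Measure cortical landmark spacing and thickness in each slice before clearing and at imaging, and leave it in FocusClear until its dimensions stabilise. Then multiply density by the measured volume ratio and divide diameters by the linear ratio.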